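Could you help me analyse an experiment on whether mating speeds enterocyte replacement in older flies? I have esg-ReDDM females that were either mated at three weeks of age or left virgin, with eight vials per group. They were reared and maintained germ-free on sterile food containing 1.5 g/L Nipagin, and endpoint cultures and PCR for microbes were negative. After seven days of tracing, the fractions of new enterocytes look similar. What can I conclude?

You can analyse these data as they stand. With conventional flies, microbial slime on the virgins' food can raise their renewal and conceal a mating effect. Your flies stayed germ-free, so that cause is absent and extra Nipagin is unnecessary.

Average the new enterocyte fraction within each vial, then estimate the mated/virgin ratio and its 95% confidence interval across vials. Provided mating succeeded, report no appreciable effect at this age if the interval excludes a biologically meaningful change. Otherwise, report that the experiment leaves such a change possible.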